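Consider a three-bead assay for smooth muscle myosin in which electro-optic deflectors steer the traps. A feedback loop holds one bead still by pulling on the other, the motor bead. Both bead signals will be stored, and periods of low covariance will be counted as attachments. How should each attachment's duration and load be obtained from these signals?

Over a window W, covariance is ⟨x₁x₂⟩ − ⟨x₁⟩⟨x₂⟩. Binding lowers it by restraining shared bead motion, but anything moving both beads together can raise it. Brief rises, of uncertain cause, can pass even peak-to-peak detection. They are known from cardiac myosin on one feedback instrument, so here they are a risk to check.

Suppose a rise of length g interrupts an unbroken attachment of length T. The reported pieces sum to T − g, so each is too short. The first piece's baseline is also loaded, so subtracting it removes real force.

True release lets force relax, which suggests a reasonable but untested rule. Overlay motor-bead force during gaps on clear detachments at similar, nonzero loads. Merge only where g < 2W, force never reaches baseline, and it holds longer than after true release. Adjust that limit to your own relaxation and rebinding times.

Afterward, discard events below 2W. Average force excluding 2 ms at each end, and subtract the baseline 4 ms after release, provided it has relaxed. Fit both ways, report the fraction merged, and use merged events where force holds.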